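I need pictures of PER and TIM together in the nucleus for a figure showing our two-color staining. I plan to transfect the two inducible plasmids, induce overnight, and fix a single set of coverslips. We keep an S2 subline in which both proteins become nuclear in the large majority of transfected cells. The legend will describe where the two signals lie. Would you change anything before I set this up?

Transfecting only PER and TIM can mislead when entry is slow and partial and the wait is taken for clock timing. That calls for a comparison with and without importin α1, which can hasten entry in culture without shifting period in flies. Your subline already gives ample nuclear signal, however, and your figure makes no claim about when it arrives. Another plasmid would serve no purpose. Go ahead with the two constructs, induce overnight, include single-stain coverslips to check bleed-through, and photograph representative fields.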